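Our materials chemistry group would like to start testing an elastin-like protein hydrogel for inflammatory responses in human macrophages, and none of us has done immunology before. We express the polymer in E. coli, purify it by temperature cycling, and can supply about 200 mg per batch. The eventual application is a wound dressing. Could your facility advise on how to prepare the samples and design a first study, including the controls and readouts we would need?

Start by getting endotoxin under control. E. coli lipopolysaccharide can persist through temperature cycling, and macrophages respond to traces, so an inert gel could look strongly inflammatory.

Clean the soluble polymer before gelation, using anion exchange or polymyxin resin below its transition temperature. Triton X-114 extraction is an alternative, but warming may precipitate your polymer, and residual detergent kills cells. Measure endotoxin by LAL or recombinant factor C assay with spike recovery, diluting enough to avoid clouding at 37°C. Aim below about 0.05 EU/mL in culture, which means 0.01 EU/mg for 5 mg of polymer in 1 mL. If that proves unreachable, try expression in ClearColi, but keep the polymyxin step. Protein from this "endotoxin-free" strain can still carry other stimulants, probably lipoproteins, which the resin can reduce. Removal may be incomplete, so check the cleaned polymer on THP-1 NF-κB reporter cells with added TLR4, MD2 and CD14, as TLR4-only or low-CD14 lines can miss these contaminants.

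Filter sterilise the cold solution, cast with pyrogen-free water and plasticware, and wash out any crosslinker. At 10% w/v, a batch makes at most forty 50 µL discs, so budget one batch per donor.

We'd use blood monocytes from three or four donors, differentiated for six days in 50 ng/mL M-CSF. Seed about 200,000 per well in 24-well plates, in triplicate. PMA-differentiated THP-1 cells are easier for practice, though less representative. Compare cells on your gel with these controls:

- Untreated cells set the baseline, and 10 ng/mL LPS confirms responsiveness.
- Gel plus LPS reveals suppression or cytokine adsorption.
- Medium preincubated with gel for 24 hours tests for leachables.
- A commercial hydrogel dressing provides a benchmark.
- Gel without cells reveals assay interference.

Measure TNF and IL-6 by ELISA at 6 and 24 hours, adding IL-1β and IL-10 at 24 hours. Include LDH release and live/dead imaging, because dead or poorly attached cells can look reassuringly quiet. Freeze spare supernatant for later questions.

If the gel activates cells, repeat with the TLR4 inhibitor TAK-242. A reduced response points towards residual endotoxin, though it doesn't prove it, and an unchanged one doesn't exclude other bacterial contaminants. Your most useful first step is to test a few milligrams of existing polymer for endotoxin, which will show how much cleanup you need.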